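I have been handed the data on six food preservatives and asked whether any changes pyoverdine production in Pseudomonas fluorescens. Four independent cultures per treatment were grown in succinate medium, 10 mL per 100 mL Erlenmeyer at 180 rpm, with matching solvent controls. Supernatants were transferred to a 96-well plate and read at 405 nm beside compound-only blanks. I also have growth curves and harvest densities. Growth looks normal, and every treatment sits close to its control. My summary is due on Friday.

Do I need more experiments before calling this negative? A flat pyoverdine screen can mislead when the bacteria grow in microplate wells. Oxygen may run short there even with shaking, and if the controls are already producing little, an inhibitor can go unnoticed. That would call for a retest in shaken flasks filled to a tenth of their volume.

These cultures, though, grew as 10 mL in 100 mL flasks at 180 rpm, which is already that condition. The plate only held supernatant for reading, after production had finished. I can analyze the data as they stand.

I will subtract the appropriate blank from each absorbance and divide by culture density. For each preservative, I will calculate R, the treated mean divided by the solvent control mean, with a confidence interval based on the four independent cultures. Percent reduction is 100 × (1 − R). Wherever the interval excludes a meaningful change, Friday's summary will report no substantial effect, naming the strain, medium, dose and culture conditions.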